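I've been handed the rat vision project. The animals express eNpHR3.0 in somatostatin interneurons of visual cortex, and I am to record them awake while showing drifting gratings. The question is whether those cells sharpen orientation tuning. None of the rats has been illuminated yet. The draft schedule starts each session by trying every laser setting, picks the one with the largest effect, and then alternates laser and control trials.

That opening block worries me most. Inhibition keeps recurrent excitation stable, and removing too much might wipe out visual responses and leave the cortex bursting for good. Alternating trials wouldn't save me, since my controls would share the damage. I could wrongly conclude that these cells do nothing.

So I'll record spontaneous activity and grating responses before the laser ever fires. With no grating showing, I'll step up brief pulses from very dim, stop at the first clear firing increase, and keep that setting for that rat. I'll compute 100 × (on − off)/off from population rates. A rise of 25–100% is my provisional range, though it comes from mouse auditory cortex and needs recalibrating here. Firing has to be my guide, because brightness doesn't tell me silencing strength.

The lasting disruption is unquantified, and labs differ in what they see with bright light. I'll check for myself by comparing laser-off rates, burstiness and grating responses before calibration, after it and at the end. If they shift persistently, I can't interpret a null.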